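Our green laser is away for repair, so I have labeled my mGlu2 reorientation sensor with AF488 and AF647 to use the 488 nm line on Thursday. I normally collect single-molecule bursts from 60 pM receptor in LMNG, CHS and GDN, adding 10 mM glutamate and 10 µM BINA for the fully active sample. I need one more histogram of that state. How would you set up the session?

BINA raises the fluorescent background when excited at 488 nm, and at your usual dose it can hide bursts that no subtraction will recover. Use 1 µM on Thursday, pipetting the same volume from a tenfold weaker stock. With your 10 mM glutamate, this should leave bursts distinct and still reorient the receptor fully. The background has only been described qualitatively on one setup, so begin with protein-free blanks with and without BINA, checking that both fall well below your burst threshold. When the green laser returns, verify that both doses give equal active fractions.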